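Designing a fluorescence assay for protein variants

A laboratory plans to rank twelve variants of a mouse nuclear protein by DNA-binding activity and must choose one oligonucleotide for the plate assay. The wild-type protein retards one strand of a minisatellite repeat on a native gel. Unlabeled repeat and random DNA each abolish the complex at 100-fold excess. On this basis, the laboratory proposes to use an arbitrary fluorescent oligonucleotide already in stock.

Competition reflects amount as well as affinity, and it compares only the DNAs present. For limiting protein and saturating probe, the residual signal approximates 1/(1 + x/r), where x is fold excess and r is the ratio of competitor to probe dissociation constants (Kd). At 100-fold excess, an equal competitor leaves about 1% and a tenfold weaker one about 9%. Both lanes may look empty. The untested complementary strand, meanwhile, may bind better than either DNA. An arbitrary oligonucleotide could thus rank the variants by weak background binding and miss defects in recognition.

Establish the wild-type preference first. Most importantly, assemble a panel containing each strand alone, the duplex, and scrambled controls of matching length and composition. Include increasing repeat numbers at constant total length to find where binding plateaus, since one copy may be insufficient.

For surface plasmon resonance, attach each biotinylated DNA at the same low density, near 60 response units. Follow a blank with a twofold protein series from 50 to 800 nM. Allow three minutes for association and ten for dissociation, and revise the concentrations to bracket each Kd.

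Fit equilibrium responses to R = Rmax × P/(Kd + P), with P the protein concentration, or calculate koff/kon when simple kinetics apply. Because repeats contain multiple sites, express selectivity as a ratio of apparent constants. Binding too weak to fit yields only a lower limit for Kd.

Verify that any fusion tag is inactive alone and that a binding-site mutant, where available, binds less. If sensor and gel disagree, repeat the shift with the strongest ligand, subsaturating protein and a range of competitor doses.

Build the plate assay around the preferred DNA, with its scramble as a control. The frequency of overlooked selectivity is not established, and uniform affinities would support a generic probe. Neither result identifies the protein's targets in cells.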